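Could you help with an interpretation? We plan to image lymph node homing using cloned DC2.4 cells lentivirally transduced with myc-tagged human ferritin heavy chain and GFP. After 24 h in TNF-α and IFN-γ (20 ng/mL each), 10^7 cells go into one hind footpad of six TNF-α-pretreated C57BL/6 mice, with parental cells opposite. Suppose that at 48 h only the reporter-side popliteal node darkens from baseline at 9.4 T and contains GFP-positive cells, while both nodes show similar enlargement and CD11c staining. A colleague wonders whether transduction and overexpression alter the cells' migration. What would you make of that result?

Darkening from baseline on the reporter side, together with GFP-positive cells in that node, fits the arrival of cells storing iron in ferritin. The opposite node enlarged similarly without darkening, so inflammation alone is a poor explanation for the contrast.

Transduction could affect migration through the integration site, altered iron handling or the peculiarities of a single clone. To overturn a conclusion of homing, however, the defect would have to prevent arrival almost completely, and the GFP-positive cells argue against that. Neither GFP nor ferritin is expected to abolish chemokine-directed movement. A modest change in speed or efficiency is possible, but it would leave the qualitative result intact.

The matching enlargement and CD11c staining offer only weak evidence of equal migration. Host dendritic cells also express CD11c, and TNF-α plus ten million injected cells can enlarge a draining node through host recruitment. A severalfold difference in donor cell arrival could therefore go unnoticed, which matters if the claim is quantitative.

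Host phagocytes could also acquire GFP and iron from dead donor cells. Ingested GFP tends to be quenched and degraded, though, so intact cells with diffuse cytoplasmic fluorescence are much more likely to be the injected cells.

The likeliest reading is that the reporter cells reached the draining node within 48 hours and produced detectable MRI contrast. The colleague's concern does not undermine that conclusion. The cells can be described as retaining the ability to home, while a claim that they migrate as efficiently as parental cells would require labelling both populations comparably and counting their arrival in the nodes.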